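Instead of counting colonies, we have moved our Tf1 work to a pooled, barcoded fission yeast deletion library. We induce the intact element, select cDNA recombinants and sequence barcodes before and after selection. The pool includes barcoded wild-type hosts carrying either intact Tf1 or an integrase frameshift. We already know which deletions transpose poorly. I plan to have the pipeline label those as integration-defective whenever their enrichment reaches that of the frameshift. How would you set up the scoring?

Change the reference strains first, because deeper sequencing cannot repair a threshold that is too low. Integrase contributes to recombination just by being present. Your library strains encode it and your frameshift does not, so a deletion could lose about a third of its expected signal and still earn your label.

Add wild-type hosts carrying several integrase active-site substitutions, each with the same reporter and multiple barcodes. Verify beforehand that these proteins accumulate normally and support no integration.

For each barcode, divide its share of reads after selection by its share before. Normalize to the intact element in the wild-type host to obtain R. Average R across the active-site alleles to obtain B, report R/B, and place the cutoff for R a little under B according to the controls' spread. In colony counts, expect B near two-thirds and the frameshift below half, but measure both in your pool, since competitive growth can shift them.

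Retest hits individually and exclude those with at least twofold less Gag or integrase. Have the pipeline call the rest possible late-step factors.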